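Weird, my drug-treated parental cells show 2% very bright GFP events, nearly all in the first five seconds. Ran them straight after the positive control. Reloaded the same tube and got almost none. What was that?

That was almost certainly carryover from your positive control. Bright cells left in the sample probe and tubing get pushed through at the start of the next tube, which explains both the early burst and its disappearance on reloading. Fluorescence caused by the drug would have persisted throughout both acquisitions.

Use the rerun and note why you replaced the first file. If you need the original, plot GFP against time and exclude the opening burst with a small margin, applying the same time gate across samples. Check any other tubes that followed bright samples as well.

For next time:

- Run parental and dim samples first, and the positive control last.
- After bright samples, backflush and run water or buffer for 30 to 60 seconds, then check that a fresh buffer tube gives essentially no cells.
- Let each sample flow for about ten seconds before recording.

The few events remaining on the rerun could be ordinary background or cells that the probe transferred into the tube. If that small number matters, compare a fresh aliquot with untreated parental cells after a wash. Should carryover keep happening despite rinsing, run the instrument's cleaning cycle, typically 10% bleach followed by water, and ask whoever maintains it to check the probe wash.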